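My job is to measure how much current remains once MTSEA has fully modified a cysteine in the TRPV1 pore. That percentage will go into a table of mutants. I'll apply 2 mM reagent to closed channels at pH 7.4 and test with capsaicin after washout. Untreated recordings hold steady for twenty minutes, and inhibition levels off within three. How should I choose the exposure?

Rundown is the obvious worry, but these recordings far outlast the reaction.

I do notice that I'm using a single generous dose, and a process driven that hard can stop responding to its input. Millimolar MTSEA can bring pore modification close to its maximum rate, probably set by slow exposure of the cysteine. A tenfold loss of active reagent may then cost only half the speed.

That may well be happening here, but it could mislead me only if I inferred something from a rate or extrapolated one. I want an endpoint, and a fully modified channel carries the same adduct however long it waited.

I'll use the usual method: apply 2 mM until further applications cause no more inhibition, wash out, and report the remaining current as a percentage of its starting value.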